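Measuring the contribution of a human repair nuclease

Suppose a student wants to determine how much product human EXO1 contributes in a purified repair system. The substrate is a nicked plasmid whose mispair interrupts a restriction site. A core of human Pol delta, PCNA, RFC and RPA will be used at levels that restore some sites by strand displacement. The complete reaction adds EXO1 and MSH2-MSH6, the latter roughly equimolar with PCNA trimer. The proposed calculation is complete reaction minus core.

A quick subtraction could credit EXO1 with too little product, or even a negative amount, because it assumes that the background survives the addition of MSH2-MSH6. With budding yeast proteins it does not. Msh2-Msh6 just above the PCNA concentration removes almost all displacement product, and Exo1 brings product back. Human proteins may or may not follow suit, so the student should test them.

Three reactions are prepared without EXO1. The first contains the core, the second adds MSH2-MSH6, and the third adds both MSH2-MSH6 and enough PCNA to exceed it severalfold. Loss of product in the second and recovery in the third establish suppression.

The experiment proper then compares the core alone, with MSH2-MSH6, with EXO1, and with both, all at the original PCNA concentration. Total cut DNA and mature product are recorded separately, since displacement leaves a flap that retards one fragment.

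If the preliminary reactions show suppression, the student should set aside the core value and first calculate EXO1's contribution as the complete reaction minus the MSH2-MSH6 reaction without nuclease.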